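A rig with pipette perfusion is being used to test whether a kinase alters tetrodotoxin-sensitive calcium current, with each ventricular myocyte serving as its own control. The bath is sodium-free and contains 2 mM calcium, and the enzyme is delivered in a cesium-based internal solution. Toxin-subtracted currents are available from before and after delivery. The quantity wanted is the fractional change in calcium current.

Na⁺ channels admit Ca²⁺ while letting some Cs⁺ out. Calling these current magnitudes A and B gives

I(control) = −A + B + I(background).

Tetrodotoxin leaves only the background, so the difference is B − A. It reaches zero whenever efflux matches influx, and the after/before ratio is (B₂ − A₂)/(B₁ − A₁). Pairing does not remove B.

To obtain A₂/A₁, make B zero. Replace internal Cs⁺ with 150 mM impermeant N-methyl-D-glucamine throughout, titrate with HCl, exclude K⁺ and Na⁺, and record again, checking that no outward difference remains.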